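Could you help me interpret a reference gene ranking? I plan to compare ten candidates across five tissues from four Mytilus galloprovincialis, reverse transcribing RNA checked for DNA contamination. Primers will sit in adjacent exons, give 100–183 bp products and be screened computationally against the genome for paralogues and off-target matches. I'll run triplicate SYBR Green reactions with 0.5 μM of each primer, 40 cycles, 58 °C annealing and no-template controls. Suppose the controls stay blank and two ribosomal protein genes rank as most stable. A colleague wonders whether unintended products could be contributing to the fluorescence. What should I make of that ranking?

Let's start with what the dye sees. SYBR Green reports any double-stranded DNA, so your colleague's mechanism is real, and we need to ask what could supply a second product. Primer dimers usually form most readily without template, so blank controls after 40 cycles argue against them. Genomic DNA has been checked for, and the intervening intron would make its product longer and generally harder to amplify. That leaves other cDNAs, which the blanks cannot test, but the genome screen removes the likeliest offenders.

Now we can size up what remains. If a stray product supplied a tenth of the fluorescence at threshold, it would shift Cq by roughly 0.15 cycles. That might swap two nearly tied candidates. To make a gene that varies severalfold look stable, it would have to supply much of the signal and fill in wherever the real transcript was low. Ribosomal protein transcripts are abundant, so a mismatched target starts at a large disadvantage, and we would need this to happen with two separate primer pairs. That is unlikely.

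We should also ask why the winners belong to the same functional family. Ribosomal protein genes tend to be co-regulated, and a pairwise method such as geNorm rewards genes that move together. This matters if both shift appreciably between tissues, which we can see from their Cq values at equal RNA input and their behaviour relative to the other eight. Their winning is unsurprising in itself, since every tissue needs ribosomes.

So we can take the ranking at face value, as identifying the most stable of these ten candidates in the tissues sampled, with unintended products an improbable explanation. An ordinary end-of-run melt curve should show one peak per assay and answer your colleague directly. If the ranking comes only from geNorm, pairing the best ribosomal gene with the best unrelated candidate is a sensible way to normalise.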